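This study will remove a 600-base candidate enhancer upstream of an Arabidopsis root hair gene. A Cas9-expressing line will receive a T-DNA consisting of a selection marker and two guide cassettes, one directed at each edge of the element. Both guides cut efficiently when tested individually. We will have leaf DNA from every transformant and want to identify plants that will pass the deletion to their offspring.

Combining guides is standard, though it can backfire in donor-templated knock-ins, where supplementing an efficient guide may reduce precise alleles while junction signals persist. Findings on that are inconsistent across labs, and such projects should check with a single-guide control. Our construct supplies no repair template, and excision needs both cuts, so we will retain both cassettes. We will amplify across the element with flanking primers, sequence the shortened products, and report the fraction of transformants carrying deletions. Because leaf edits may be somatic, we will verify inheritance in progeny.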